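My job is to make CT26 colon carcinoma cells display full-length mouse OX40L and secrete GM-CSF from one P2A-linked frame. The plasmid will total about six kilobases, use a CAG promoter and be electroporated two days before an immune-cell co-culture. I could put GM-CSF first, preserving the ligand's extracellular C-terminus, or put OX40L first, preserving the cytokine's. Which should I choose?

People tend to fret about the size of two-gene plasmids, but six kilobases is routine for electroporation. I'm more interested in the two different targeting signals that one ribosome will meet. When a cleavable export signal comes before a type II anchor, the anchored protein can fail to show up even though its partner is secreted. The mechanism is unknown. The first signal might tie the ribosome to the translocation machinery in a state unsuited to leaving the next N-terminus in the cytoplasm.

GM-CSF would provide the export signal here, and OX40L the anchor. The loss is known for 4-1BBL placed after IL-12 and T2A in melanoma cells, which is narrow evidence. With different proteins, linker and host, I have only a suspicion. If it holds, though, cytokine-first would give me a reassuring ELISA and a false impression that OX40L does nothing.

My default will be OX40L first, complete with its signal anchor, with no added leader and no stop codon. P2A comes next, then GM-CSF with its own signal peptide and the final stop. Because the pair is untested, I'll also build the reverse and run both beside separate plasmids, holding total DNA constant. Flow cytometry on intact cells and a supernatant ELISA at about 48 hours should reveal whether order matters. Any arrangement that loses either product is out. If ligand-first delivers both, I'll take it into co-culture, extracellular remnant and all.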